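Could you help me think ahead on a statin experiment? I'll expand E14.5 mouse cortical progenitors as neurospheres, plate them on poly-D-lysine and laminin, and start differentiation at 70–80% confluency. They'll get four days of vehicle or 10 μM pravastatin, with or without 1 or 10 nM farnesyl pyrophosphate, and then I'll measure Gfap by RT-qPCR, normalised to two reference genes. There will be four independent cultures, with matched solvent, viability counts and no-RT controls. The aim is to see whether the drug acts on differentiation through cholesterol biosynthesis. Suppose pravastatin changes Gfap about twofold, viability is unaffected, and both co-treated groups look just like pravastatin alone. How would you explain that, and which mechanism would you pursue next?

The interpretation turns on how much farnesyl pyrophosphate (FPP) reaches the pathway. At 10 nM, a millilitre of medium holds 10 pmol. Some will be hydrolysed by phosphatases or lost to surfaces, and its charged pyrophosphate crosses membranes poorly. What enters is divided among sterols, prenylated proteins, dolichol and ubiquinone.

Even with no losses, each cholesterol takes two FPP molecules, so you could make 5 pmol. A hundred thousand cells contain very roughly a nanomole of cholesterol, hundreds of times more. Medium changes would not close that gap, and rescue experiments ordinarily use micromolar FPP, about a thousand times your dose. FPP also needs isopentenyl pyrophosphate to become geranylgeranyl pyrophosphate (GGPP), and a statin depletes that too, so even ample FPP can leave that branch unrestored.

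Pravastatin is hydrophilic and enters non-hepatic cells slowly, so inhibition may be partial. Four days at 10 μM still makes an on-target effect plausible, and unchanged viability argues against selective killing as the source of the Gfap change.

I would explain the matching groups as too little FPP to rescue anything. They would look the same whether or not the drug acts through cholesterol synthesis, so I would keep pursuing the mevalonate pathway. Try roughly 0.1 to 1 mM mevalonate first, with a mevalonate-only control, and confirm inhibition and its reversal through Hmgcs1 or Ldlr induction. Then separate the branches with about 10 μM FPP, 10 μM GGPP, deliverable cholesterol and a squalene synthase inhibitor. Consider an off-target mechanism only if mevalonate restores the pathway markers while Gfap stays changed.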